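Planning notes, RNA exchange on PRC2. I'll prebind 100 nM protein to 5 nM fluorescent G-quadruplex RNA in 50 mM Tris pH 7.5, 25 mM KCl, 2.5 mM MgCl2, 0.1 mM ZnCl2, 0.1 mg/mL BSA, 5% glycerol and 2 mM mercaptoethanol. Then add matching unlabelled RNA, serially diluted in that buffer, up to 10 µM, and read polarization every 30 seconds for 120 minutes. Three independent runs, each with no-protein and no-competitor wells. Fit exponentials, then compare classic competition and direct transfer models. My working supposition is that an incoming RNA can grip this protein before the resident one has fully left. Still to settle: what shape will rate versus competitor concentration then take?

Under classic competition, unlabelled RNA only prevents rebinding, so the rate levels off at the intrinsic dissociation rate. An incoming RNA that grips before the resident leaves adds a route proportional to competitor concentration.

Added RNA might instead loosen binding electrostatically. However, 10 µM of a roughly 40-nucleotide RNA supplies about 0.4 mM phosphate against an ionic strength near 70 mM, and could sequester at most about 0.2 of the 2.5 mM magnesium. Neither change should accelerate release substantially.

Spare protein matters at the bottom of the series. Roughly 95 nM is unoccupied, so competitor below about 100 nM displaces little probe. Exponentials there will have small amplitudes and include rebinding, which can inflate the fitted rate. This fades by about 1 µM, leaving a tenfold range for comparing models.

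The expected shape, once competitor is in excess, is a continuing, approximately linear rise instead of a plateau: kobs ≈ koff + ktransfer[RNA]. As a rough illustration, with koff at 0.001 s⁻¹, a transfer constant of 100 M⁻¹ s⁻¹ would double the rate at 10 µM, comfortably within the sampling window. The line would bend over only if the doubly bound intermediate became substantially populated, which is unlikely for a fleeting partial grip.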